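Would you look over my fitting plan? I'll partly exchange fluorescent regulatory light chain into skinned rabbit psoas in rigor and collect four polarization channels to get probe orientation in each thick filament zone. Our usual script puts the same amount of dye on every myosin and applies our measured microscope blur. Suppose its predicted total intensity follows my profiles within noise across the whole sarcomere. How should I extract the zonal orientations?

Your usual script is appropriate. Equal labeling becomes a poor assumption when exchange favors some zones, as when partial replacement in rigor leaves psoas light chain brightest near the thick filament's center. That brightness can be mistaken for structure. The outcome varies from lab to lab, which is why each preparation should be compared with a uniformly labeled model seen through its own optics.

The agreement you describe is exactly that check. If the predicted intensity follows your profiles, uniform labeling is right at your resolution, and separate zonal densities would add parameters you don't need.

Use your four channels to calculate the profile of P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's inclination to the filament. Assign one P2 to each zone, and adjust those values until [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ] reproduces the profile. Here PSF is your point spread function, ⊗ is convolution, and ρ is label density, constant wherever there are heads. Allow for nonspecific binding, beginning with an adjustable guess of 10%.

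Go ahead with uniform density and report the resulting orientations.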